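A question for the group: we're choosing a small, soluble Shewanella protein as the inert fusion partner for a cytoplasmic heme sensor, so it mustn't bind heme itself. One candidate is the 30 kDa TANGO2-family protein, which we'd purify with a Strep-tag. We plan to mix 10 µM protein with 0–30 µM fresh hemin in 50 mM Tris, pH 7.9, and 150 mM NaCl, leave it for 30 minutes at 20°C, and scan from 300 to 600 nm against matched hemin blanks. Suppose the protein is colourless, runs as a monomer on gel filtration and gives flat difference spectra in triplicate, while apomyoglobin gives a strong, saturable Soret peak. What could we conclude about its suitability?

Start with what the titration could see. With 10 µM protein and up to 30 µM hemin, a site with micromolar or tighter affinity should become substantially occupied. Moving heme from water into a protein usually shifts or sharpens its Soret band, so flat difference spectra would be meaningful.

Could the hemin have been unavailable? It does aggregate in water, but yours is fresh, and the apomyoglobin response shows that it can reach a binding site. Could the protein already be full? An occupied preparation should be coloured at ordinary stock concentrations, and yours is colourless.

Misfolding could hide a site, although a soluble monomer on gel filtration makes that less likely. The small Strep-tag is unlikely to block one, and it avoids the heme coordination that a histidine tag can introduce. Thirty minutes should suffice for an accessible pocket. Very weak or spectrally silent association remains possible, but weak binding would compete poorly for the scarce free heme in a cell.

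Now compare the tube with the place where the sensor must work. Hemin contains ferric iron, whereas the cytoplasm is reducing and much of its exchangeable heme is expected to be ferrous. The two forms differ in charge and ligand preference, so a protein can bind one much better than the other. Apomyoglobin cannot close that gap, because it validates only the conditions you tested.

I would conclude that the protein shows no detectable ferric heme binding under these conditions, and keep it as a provisional candidate. Before building the fusion, repeat the titration once anaerobically with dithionite, including equally reduced blanks and apomyoglobin, and read above about 380 nm to avoid dithionite absorption. If that is also flat, go ahead. I am fairly confident about the ferric conclusion, but ferrous binding is an untested risk, so calling the protein inert would be premature.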